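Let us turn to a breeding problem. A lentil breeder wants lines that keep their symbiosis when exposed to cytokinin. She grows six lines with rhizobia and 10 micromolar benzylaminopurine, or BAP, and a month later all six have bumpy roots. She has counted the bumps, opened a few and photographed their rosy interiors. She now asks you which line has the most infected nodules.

Tell her to score infected cells in stained sections, pink specimens included, before trusting colour. Why? In chickpea, mature pseudonodules induced by cytokinin can be pink inside, with vascular bundles around the edge, and hold no rhizobia. If her lentils do likewise, she could select the line that makes the most pseudonodules. The evidence is slim and confined to chickpea, so she has to find out.

For each line, she grows uninoculated plants with BAP, inoculated plants with solvent, and uninoculated solvent controls for contamination. She sections through the centres of the bumps and stains with 0.05% toluidine blue at pH 4.4, timing it on the first two groups.

What should she see? An infected nodule has big central cells packed with dark purple material. An uninfected structure shows only smaller, unstained interiors, section after section. Coloured walls tell her nothing, and decayed bumps cannot be scored.

She then multiplies each plant's count by the infected share of its own random sample. She may return to colour only where references and sections show that it follows infection.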